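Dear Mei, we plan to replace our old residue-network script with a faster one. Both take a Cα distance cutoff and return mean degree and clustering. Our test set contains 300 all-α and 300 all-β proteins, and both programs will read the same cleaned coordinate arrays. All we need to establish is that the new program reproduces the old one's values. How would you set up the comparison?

Dear Paul, different handling of alternate conformations would normally be my first concern, but shared coordinate arrays remove it.

You also have to pick a threshold, and thresholds can conceal differences between groups. At the customary 7–8.5 Å, these two classes overlap heavily, probably because triangles form in both. Someone assessing the averages as classifiers could wrongly reject them, missing their separation near 5.5 Å.

Your classes may well overlap too, but you are comparing each protein with itself. Two correct programs must return the same values for it, however closely it resembles a protein of another fold.

Use an ordinary 8 Å cutoff in both, with identical treatment of sequence neighbours. Require matching edge counts, and agreement in both averages to within rounding error. Where they disagree, compare that protein's edge lists.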